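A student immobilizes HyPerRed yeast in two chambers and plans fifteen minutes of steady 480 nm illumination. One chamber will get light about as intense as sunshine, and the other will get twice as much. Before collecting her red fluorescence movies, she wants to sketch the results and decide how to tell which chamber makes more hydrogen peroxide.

**What should she sketch?** Both traces should stay level for around two minutes, then sink, faster in the brighter chamber. Bleaching keeps accumulating, whereas oxidation at most roughly doubles brightness. The timing is thinly documented, so she should measure it.

**Where would rising peroxide show?** It would show only as HyPerRed fading less than the peroxide-insensitive C199S variant, imaged identically.

**How can she compare the chambers?** She should normalize every cell to its pre-illumination brightness, then divide sensor values by the C199S average for that moment and intensity. Assuming equal bleaching, the higher ratio indicates more peroxide.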